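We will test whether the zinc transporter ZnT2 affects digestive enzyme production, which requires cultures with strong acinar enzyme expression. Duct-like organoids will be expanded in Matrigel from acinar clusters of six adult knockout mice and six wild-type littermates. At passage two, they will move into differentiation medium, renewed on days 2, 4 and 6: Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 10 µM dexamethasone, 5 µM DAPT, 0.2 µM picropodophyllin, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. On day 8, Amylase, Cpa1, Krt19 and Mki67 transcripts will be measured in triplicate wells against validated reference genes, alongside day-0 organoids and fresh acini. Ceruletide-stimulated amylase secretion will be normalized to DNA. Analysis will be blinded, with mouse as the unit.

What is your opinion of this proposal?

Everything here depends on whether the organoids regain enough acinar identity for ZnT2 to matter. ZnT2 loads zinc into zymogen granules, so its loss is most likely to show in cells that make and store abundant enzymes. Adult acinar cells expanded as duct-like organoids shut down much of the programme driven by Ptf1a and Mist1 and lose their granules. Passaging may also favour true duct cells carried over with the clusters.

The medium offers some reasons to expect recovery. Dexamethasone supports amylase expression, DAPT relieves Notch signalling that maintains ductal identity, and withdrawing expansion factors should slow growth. Starting from acinar clusters and stopping at passage two also favours recovery and leaves duct cells little time to take over.

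But should the same medium be used at every feed? That assumes that whatever starts acinar differentiation also helps finish it. The assumption seems safe because dexamethasone is a familiar acinar inducer, and removing an inducer sounds like inviting relapse. Yet the cells change state over these eight days, so their response could change too. Reasoning goes no further, and the rest comes from a modest amount of experimental data on this culture system. Dexamethasone and picropodophyllin both act as early triggers, and keeping them beyond day 4 blunts the late rise in Amylase and Cpa1. Krt19 and Mki67 still fall, so the cultures could look differentiated while making too little enzyme to reveal a knockout effect.

The proposal needs one change. Include 10 µM dexamethasone and 0.2 µM picropodophyllin only on days 0 and 2, then make complete medium changes without either on days 4 and 6. Keep a few wild-type wells on both drugs to verify that withdrawal raises day-8 enzyme transcripts.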